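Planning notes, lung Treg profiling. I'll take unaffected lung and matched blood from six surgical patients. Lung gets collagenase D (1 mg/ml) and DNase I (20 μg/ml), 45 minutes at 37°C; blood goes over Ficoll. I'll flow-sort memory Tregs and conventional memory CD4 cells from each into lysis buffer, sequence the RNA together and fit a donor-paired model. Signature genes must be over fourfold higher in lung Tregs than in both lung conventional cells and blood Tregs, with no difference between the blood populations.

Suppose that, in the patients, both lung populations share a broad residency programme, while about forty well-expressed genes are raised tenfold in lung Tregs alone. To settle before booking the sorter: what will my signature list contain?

The list should contain most or all of the forty or so lung Treg genes, with the shared residency programme excluded.

A tenfold rise in well-expressed genes leaves a comfortable margin over the fourfold cutoff, and six paired donors should be enough to detect it. Residency genes will be higher in lung than in blood, but will fail the comparison with lung conventional cells. General Treg markers such as FOXP3 will drop out because they already differ between the blood populations.

Only the lung spends 45 minutes in enzymes at 37°C, which is long enough to induce FOS, JUN and heat-shock transcripts. Could these masquerade as a signature? Both lung populations come from the same digest, so their shared response cancels when I compare them. A false entry would need to end up over fourfold higher specifically in Tregs, which is unlikely for a general stress response in two closely related memory CD4 populations. Digestion will colour the simple lung-versus-blood comparison, but should add little to this list. I can book the sorter with the design as it stands.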